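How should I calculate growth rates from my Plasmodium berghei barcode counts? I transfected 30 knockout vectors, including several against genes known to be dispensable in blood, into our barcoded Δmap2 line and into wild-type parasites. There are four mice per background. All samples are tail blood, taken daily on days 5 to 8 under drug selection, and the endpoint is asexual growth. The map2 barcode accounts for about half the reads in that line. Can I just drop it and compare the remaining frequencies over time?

Yes, that analysis suits your experiment.

Δmap2 becomes a concern when it supplies the females in a cross, for example to Δnek4, and barcodes are counted after fertilization. Its share can then fall below half and vary widely in oocysts and sporozoites. On limited evidence, Δhap2 is preferred for that work, with the share checked at each mosquito stage. Your samples are all blood and your endpoint is asexual growth. Fertilization never occurs, so you have no reason to change lines.

1. Remove the map2 reads, and divide each target count by the total target reads in its sample. The half share you see is what one background and one target barcode per parasite should give after selection.
2. Flag mutants below about 1% on day 5. Their estimates will be noisy, and a low starting count could reflect either poor integration or poor growth.
3. In each sample, divide each target's frequency by the combined frequency of your dispensable reference knockouts.
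4. For each mouse, fit the natural logarithm of that ratio against day. The exponential of the slope is relative growth per day, with 1 meaning that the mutant keeps pace with the references. Avoid fitting points with almost no reads.
5. Summarize the four mice with a mean and confidence interval. Treat the mouse as the replicate, because successive days in one animal are not independent.
6. Check that the reference knockouts track one another, and that any known slow growers decline.
7. Compare each gene's estimate between the two backgrounds. Agreement supports an effect of the target alone, whereas a reproducible difference suggests a genetic interaction in blood.
8. Confirm the hits you intend to pursue with clonal knockouts.

Report the results as relative asexual growth rates within the pool.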